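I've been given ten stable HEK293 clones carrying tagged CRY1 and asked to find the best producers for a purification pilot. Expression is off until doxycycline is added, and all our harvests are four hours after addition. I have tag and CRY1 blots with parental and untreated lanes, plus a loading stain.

Can I simply take the strongest lanes? With constitutive CRY1 I'd hesitate, because prolonged repression of its own gene and of its PER stabilizers can leave working clones with less total protein. But these cells express the transgene for only four hours, so they haven't spent weeks settling into that state. The normal screen fits. I'll confirm the full-length tagged band, normalize unsaturated total CRY1 signals to the stain, and compare them with parental and untreated lanes. The highest producers get a repeat induction, and I'll keep those that hold up.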